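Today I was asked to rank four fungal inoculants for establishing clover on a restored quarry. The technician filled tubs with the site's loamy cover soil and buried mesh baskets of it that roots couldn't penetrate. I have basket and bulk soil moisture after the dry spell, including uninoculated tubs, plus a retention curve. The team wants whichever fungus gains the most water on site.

My winner might merely be best at crossing baskets. Mesh can behave like a partial air gap as loam dries, so beating the control needn't mean beating continuous soil. With so little evidence across soils, I'll test ours.

I need uninoculated evaporation cores with and without mesh between paired tensiometers. Setting the upper potential to each tub's bulk soil value gives two lower potentials, which I'll convert to predicted basket moisture. Once controls agree with the mesh prediction, I'll rank inoculants by drying beyond the mesh-free prediction. Possibly none will qualify.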